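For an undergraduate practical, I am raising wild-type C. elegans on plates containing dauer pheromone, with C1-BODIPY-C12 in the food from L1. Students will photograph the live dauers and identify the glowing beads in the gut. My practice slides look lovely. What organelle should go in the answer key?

Run a glo-4 mutant, which has no gut granules, through your practical before writing the key. Match the pheromone, dye, dauer age and camera settings to the wild type. Beads that persist are probably lipid droplets, which fixed Oil Red O staining can corroborate. Beads that disappear were probably gut granules.

Brightness alone cannot decide, because labelling varies with stage. Granules shine most in late non-dauer larvae, while droplets dominate in new daf-2 dauers. That assignment is not established for pheromone-induced dauers, so yours need the comparison.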